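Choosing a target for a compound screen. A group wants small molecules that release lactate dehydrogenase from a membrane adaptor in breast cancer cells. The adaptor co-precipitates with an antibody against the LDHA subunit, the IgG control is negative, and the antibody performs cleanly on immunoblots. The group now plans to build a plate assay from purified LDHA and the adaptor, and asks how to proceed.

The screen is only as sound as the choice of subunit. Immunoblot specificity does not guarantee that an antibody ignores native LDHB, and if LDHB carried the adaptor onto the beads, the assay could be built around the wrong protein.

Before purifying anything, compare the antibody's target region in the two subunits. Probe input, IgG and precipitate for the adaptor and, on duplicate membranes with selective antibodies, for LDHA and LDHB. Even LDHB that is undetectable in lysate may emerge after enrichment.

Because the subunits form mixed tetramers, the decisive control is an identical precipitation from LDHA-knockout cells. Check both inputs, as any increase in LDHB can inflate cross-capture. When LDHB and the adaptor remain in the lysate but no longer precipitate, recovery depends on LDHA. When both still exceed IgG, the target is unresolved, and the screen should await a second antibody validated by knockout IP or separate pulldowns of comparably expressed tagged subunits.

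Neither outcome demonstrates direct binding, which must be confirmed with the purified proteins before screening begins.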